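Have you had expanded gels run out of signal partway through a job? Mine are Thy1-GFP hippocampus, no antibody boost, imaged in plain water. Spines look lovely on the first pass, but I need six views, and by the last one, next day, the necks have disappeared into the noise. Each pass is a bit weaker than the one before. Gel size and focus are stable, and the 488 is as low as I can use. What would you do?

A drop with every pass is most likely photobleaching, a familiar limit when expansion has diluted native GFP roughly 64-fold. GFP also fades while sitting at room temperature, and plain water may add to it by absorbing CO2 overnight and becoming acidic.

First, try 1% (w/w) EDTP (Quadrol, not EDTA) in the expansion and imaging water, in a full, sealed chamber. It can brighten GFP and slow both bleaching and fading. Protection is partial, so run all six views on spare gels with and without it. EDTP is alkaline, but if you go without it, image in 1 to 2 mM Tris at pH 8 to 8.5. Either may shrink the gel somewhat, so equilibrate first and remeasure the expansion factor. Avoid PBS and ordinary antifade mountants, which can shrink it substantially.

If the necks still disappear, I'd boost the next batch. Stain with anti-GFP and an Alexa Fluor 488 or 546 secondary before anchoring, starting around 1:500 and 1:200, respectively, for at least a night each. Avoid Alexa Fluor 647, which survives gelation poorly.

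To distinguish the causes, look at a never-illuminated region of yesterday's gel. If it is still bright, bleaching dominates. If it is dim but recovers after an hour or two in buffer, pH is contributing.

With the laser already at its minimum, cut the total exposure. Focus on a neighbouring dendrite, crop tightly, avoid oversampling in z, and acquire all six views of each small region consecutively, most important first.

If you must stay with native GFP, try shorter, room temperature digestion, checking that expansion remains even. Also test fusing just your first three or four views, as the last ones may add mostly noise.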